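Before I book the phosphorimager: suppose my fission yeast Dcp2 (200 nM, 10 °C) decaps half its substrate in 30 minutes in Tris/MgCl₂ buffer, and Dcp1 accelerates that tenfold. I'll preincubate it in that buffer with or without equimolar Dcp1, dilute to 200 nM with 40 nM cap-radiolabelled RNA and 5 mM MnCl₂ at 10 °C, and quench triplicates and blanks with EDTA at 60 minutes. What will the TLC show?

I'm borrowing rates measured in magnesium, and an endpoint comparison only reports rates if the enzyme is slow enough to leave substrate behind. With enzyme in fivefold excess, I expect roughly first-order decay. Sixty minutes is two half-lives for Dcp2 alone and twenty with Dcp1, giving 75% and essentially 100% decapping. The tenfold effect has already shrunk to about 1.3-fold.

But will this enzyme even be that slow? Dcp2 is a Nudix hydrolase whose activity is generally much higher with manganese. Preincubation won't preserve the magnesium rate, because the catalytic metals exchange readily and the reaction contains 5 mM MnCl₂. Just a two- to threefold acceleration would take Dcp2 alone to 94–98% conversion, and manganese may also reduce its dependence on Dcp1.

I therefore expect nearly identical lanes with and without Dcp1: a strong m⁷GDP spot and little reactive RNA at the origin, while the blanks retain their label at the origin. That would hide the stimulation. Before booking, I'd replace the manganese with MgCl₂ and sample at about 0.5, 1, 3, 10, 30, 60 and 120 minutes to fit rates. At three minutes, your figures predict about 7% versus 50% decapping.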